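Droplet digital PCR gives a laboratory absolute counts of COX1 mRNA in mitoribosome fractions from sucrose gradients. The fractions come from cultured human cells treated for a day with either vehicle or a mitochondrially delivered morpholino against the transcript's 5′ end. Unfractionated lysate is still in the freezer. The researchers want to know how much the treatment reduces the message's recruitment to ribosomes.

At equal recovery, the bound count B equals total transcript T multiplied by the fraction loaded, f. Comparing treatment with vehicle gives FC(B) = FC(T) × FC(f), where FC means fold change. The desired quantity is therefore FC(f) = FC(B) / FC(T).

Using bound counts alone assumes that T stays constant. That holds in isolated mitochondria, but in cells this non-cleaving blocker can quickly deplete COX1 mRNA. If total and bound RNA both halved, loading would be unchanged.

Count COX1 in the saved lysate, apply the division, and add a harvest at a few hours. Check selectivity against nuclear and untargeted mitochondrial transcripts, and measure mitochondrial DNA. Confirm the block by labeling new proteins under emetine. Include a morpholino around nucleotide 200, which should reduce neither synthesis nor T.

Impaired translation may explain the depletion, which can be probed with thiamphenicol alone and with the blocker. However, ribosome inhibitors move this mRNA down, up or not at all in different labs, for unexplained reasons. T must therefore be measured for every target and cell system.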